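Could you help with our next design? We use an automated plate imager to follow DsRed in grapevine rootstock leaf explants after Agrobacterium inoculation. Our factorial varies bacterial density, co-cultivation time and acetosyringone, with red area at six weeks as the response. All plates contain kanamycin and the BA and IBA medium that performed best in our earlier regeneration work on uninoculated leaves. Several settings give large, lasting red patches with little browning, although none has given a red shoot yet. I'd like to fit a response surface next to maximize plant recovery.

Spend the next design on hormones. Red area measures the growth of transformed tissue, and maximizing it may just give you more callus. Your medium has never been shown to produce shoots from infected cells under selection.

1. Fix one infection setting that gives persistent signal and little necrosis. Retain your basal medium and explant type.
2. Make auxin identity a categorical factor, comparing at least IBA and IAA. This matters most, because one can fail across a dose range where the other succeeds.
3. Use five auxin levels, evenly spaced from 0.1 to 0.5 mg/L, against four BA levels, evenly spaced from 1.5 to 3.0 mg/L. A sparse response surface could miss a narrow peak. If material is limiting, center on 2.5 mg/L BA with 0.3, 0.4 and 0.5 mg/L IAA, plus a small original-medium control.
4. Allocate about 3/p explants per treatment for a 95% chance of any success at rate p. At 2%, that means 150. Use at least four plates and block by infection batch.
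5. Hold each hormone assignment from preculture through shoot formation. After co-cultivation, wash with timentin and subculture fortnightly with 150 mg/L timentin and 50 mg/L kanamycin. Check that uninoculated controls are suppressed.
6. Try two dark weeks followed by about four in light. Use the images to locate red shoots, verify them by eye, and make independent red shoots per inoculated explant your response.
7. Leave stunted buds attached for about five weeks of elongation in darkness, then root under selection with 0.05 mg/L NAA. You may lose most of them.
8. Require transgene PCR, a negative vir PCR and a Southern blot, and list confirmed plants apart from buds. Expect about 2% at best.

The suggested center rests on few shoots from one cultivar, so replicate any peak in your rootstock.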